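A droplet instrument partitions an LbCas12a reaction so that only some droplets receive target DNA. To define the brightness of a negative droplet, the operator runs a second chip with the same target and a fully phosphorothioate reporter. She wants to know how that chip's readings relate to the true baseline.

If a fraction c of reporter is cut, brightness is F = F0 + c(Fmax − F0), where F0 is target-free brightness and Fmax represents complete digestion. Thus F equals baseline only when c is zero. Activated LbCas12a cuts fully phosphorothioate and fully 2′-O-methyl strands, so occupied droplets brighten. Use locked nucleic acid at every position, since partial substitution only slows or redirects cutting. Findings vary between laboratories, so verify that target leaves these droplets dark beyond the normal incubation while DNA-reporter droplets brighten, and confirm an intact strand on a denaturing gel.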